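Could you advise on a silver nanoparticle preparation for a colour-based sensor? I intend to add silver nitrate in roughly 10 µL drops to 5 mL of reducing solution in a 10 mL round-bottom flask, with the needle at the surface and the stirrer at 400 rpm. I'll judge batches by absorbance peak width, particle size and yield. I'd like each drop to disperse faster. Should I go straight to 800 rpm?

Try clamping the needle 3.5 cm above the liquid first. In a similar flask of aqueous ethanol at 400–800 rpm, that fall makes mixing some five to eight times quicker, against three to five for doubling the speed. It doesn't help at 200 rpm.

The benefit is unproven for continuous dripping, so check your setup. Time four indicator colour changes from each of 0 and 3.5 cm at 400 rpm. If the improvement beats the scatter, raise the needle, provided your spectra, sizes and yield stay acceptable. Otherwise repeat at 800 rpm, and rely on stirring if height again adds nothing.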